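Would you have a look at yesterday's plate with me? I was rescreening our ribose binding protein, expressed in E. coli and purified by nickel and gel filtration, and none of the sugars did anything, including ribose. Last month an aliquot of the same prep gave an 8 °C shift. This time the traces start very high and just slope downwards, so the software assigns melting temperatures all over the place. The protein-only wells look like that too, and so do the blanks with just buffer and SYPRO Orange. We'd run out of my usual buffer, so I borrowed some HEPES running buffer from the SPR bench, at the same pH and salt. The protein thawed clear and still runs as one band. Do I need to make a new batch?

No, your protein is probably fine. The blanks show the same problem without any protein, which points to the borrowed buffer. SPR running buffer usually contains Tween 20, often labelled P20, at 0.005 to 0.05%. SYPRO Orange fluoresces in detergent micelles, giving a high starting signal that falls on heating and swamps the melt. Check the label or recipe, bearing in mind that HBS-P and HBS-EP both contain it.

I'd run a few wells before repeating the screen:

1. Make fresh HEPES at the same pH and salt, without detergent.
2. Compare dye-only blanks in the fresh and borrowed buffers. Only the borrowed one should be bright.
3. On the same plate, run a new aliquot of protein in fresh buffer, with and without ribose, at last month's concentrations. If the 8 °C shift returns, go ahead and rescreen.

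Remake any sugar or dye dilutions prepared in the SPR buffer too. If the fresh blank is also bright, try new dye and a different batch of plates.

If all your protein went into the borrowed buffer, rebind it to nickel resin, wash thoroughly, elute and desalt, since dialysis removes Tween poorly. Alternatively, nanoDSF needs no dye and usually tolerates it. Discard yesterday's melting temperatures, as they tell you nothing about sugar binding.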